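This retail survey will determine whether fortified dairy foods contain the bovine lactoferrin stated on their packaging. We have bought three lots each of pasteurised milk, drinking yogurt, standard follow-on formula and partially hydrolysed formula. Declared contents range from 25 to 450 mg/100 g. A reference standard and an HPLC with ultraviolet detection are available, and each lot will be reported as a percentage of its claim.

The usual first choice is one extraction in plain phosphate, read against external standards. This often works, but any preparation loss would look like a labelling shortfall. With partially hydrolysed formula, recovery can be nearly complete or only about half, depending on the laboratory, and the cause has not been tested. We will therefore validate every product.

1. We will prepare unspiked portions and portions spiked across 25–500 mg/100 g.
2. We will homogenise each in warm 0.2 M phosphate at pH 8, check the pH, centrifuge, re-extract the residue and pool the liquids.
3. We will load the aqueous extract onto heparin, wash, and elute with buffer containing 1 M NaCl.
4. Eluates will run on a wide-pore C4 column in water and acetonitrile, both containing 0.1% trifluoroacetic acid, with detection at 280 nm. Standards of 10–250 µg/mL must give r² ≥ 0.995.
5. Content in mg/100 g will be C × V × D/(10 × m), where C is eluate concentration (µg/mL), V is eluate volume (mL), D is total extract volume over volume loaded, and m is sample mass (g). Percentage recovery will be 100 × (spiked − unspiked)/added.
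6. Where recovery misses 90%, spikes added before and after extraction will separate extraction losses from column losses.
7. Those products will be extracted afresh in phosphate containing 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20. We will add all four, since testing them singly can hide their joint benefit for release and capture. The buffer will be freshly made and adjusted last to pH 6.0, as it performs worse towards pH 8. Products below 100 mg/100 g will receive two or three extractions.
8. Because this formulation comes from a single laboratory, we will confirm that standards bind in it and repeat the validation.

We will report heparin-binding lactoferrin, since recovering a fresh spike does not demonstrate recovery of protein denatured in manufacture.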